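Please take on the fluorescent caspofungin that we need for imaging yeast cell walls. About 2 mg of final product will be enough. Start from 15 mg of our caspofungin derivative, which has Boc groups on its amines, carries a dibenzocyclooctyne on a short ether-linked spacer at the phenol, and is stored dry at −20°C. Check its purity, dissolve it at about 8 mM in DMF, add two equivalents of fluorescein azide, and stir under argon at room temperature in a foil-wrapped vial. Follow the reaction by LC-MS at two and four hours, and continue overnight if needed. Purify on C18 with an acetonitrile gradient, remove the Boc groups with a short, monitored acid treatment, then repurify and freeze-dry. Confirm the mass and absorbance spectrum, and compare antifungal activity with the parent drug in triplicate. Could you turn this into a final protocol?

At roughly 1,750 g/mol, my 15 mg is about 8.5 µmol, so I need only around 12 to 15% overall yield, which should be achievable with two purifications. The cyclooctyne is acid-sensitive, but it has been stored cold and dry and will be consumed before deprotection, so the order is right. The reaction needs no copper, and excess azide should separate on C18. Two product peaks of equal mass would most likely be triazole regioisomers.

The peptide itself is more vulnerable, because its aminal and benzylic alcohol can react in strong acid. However, the treatment is already short and monitored, and repurification should remove modest damage. The bulky label could also weaken target binding, which the antifungal comparison will test.

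Even a pure, active conjugate still has to shine, and that depends on pH. Fluorescein loses much of its visible absorbance and fluorescence in acid. Material freeze-dried from acidic eluent could give a misleadingly weak spectrum in plain water, and a probe at the cell wall is exposed to yeast medium, often at pH 5 or below. I am fairly confident that this would dim the signal, with nothing in the mass or activity data to warn me.

I will check purity, dissolve the 15 mg in about 1.1 mL of DMF, and add two equivalents of fluorescein azide, about 17 µmol. I will stir under argon in foil at room temperature, run LC-MS at two and four hours, and continue overnight if starting material remains. After C18 purification with an acetonitrile gradient, I will dry the product and treat it briefly with acid, stopping once LC-MS shows complete Boc removal, then promptly repurify and freeze-dry. I will confirm the mass and compare activity with caspofungin in triplicate. My only change is to control pH, recording the spectrum at pH 9 and imaging cells in buffer at pH 7.4.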